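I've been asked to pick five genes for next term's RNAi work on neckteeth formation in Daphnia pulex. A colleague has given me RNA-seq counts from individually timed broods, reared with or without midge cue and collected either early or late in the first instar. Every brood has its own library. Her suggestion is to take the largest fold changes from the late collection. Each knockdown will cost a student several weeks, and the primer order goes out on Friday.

The late collection is what catches my eye, because those animals were heading into a molt. Broods of identical age can be either in premolt or still short of it, a gap that can move expression more than the cue. If the exposed broods trail, the biggest fold changes may belong to ordinary molting genes. We could spend the term disrupting molts and learn nothing about neckteeth.

So the ranking has to be rebuilt before I choose anything.

1. I'll confirm that the libraries came from good RNA and similar numbers of siblings, then variance-stabilize the counts.
2. I'll run a principal component analysis on about 500 of the most variable genes and shade the points by kkv and nvd1. Clusters high in both are premolt, middling ones are transitional, and low ones are postmolt.
3. I'll cross-tabulate those labels with treatment and keep comparisons inside sub-stages that have replicates on both sides. This matters most, and I'll record every exclusion and imbalance.
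4. I'll summarize the two markers by their first principal component. With two collections, I need to regress that score on stage and use the residuals as phase.
5. For each stage, I'll run a likelihood-ratio test of the count model `~ phase + treatment` against `~ phase`.
6. I'll check that exposed and control scores overlap, then set adjusted fold changes beside unadjusted ones. Without overlap, that collection cannot justify a knockdown.

My five will come from genes whose response survives all this. Cuticle and protease genes stay eligible, with a closer look, since many track the molt and also respond to cue. The early collection may give cleaner candidates if its markers are uniformly low.

The split has only been shown in one clone, so I'll discard no broods unless our plot shows it. Adjustment would also hide any effect that works by delaying the molt. Such a delay is unproven, but I'll test phase against treatment separately before Friday.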